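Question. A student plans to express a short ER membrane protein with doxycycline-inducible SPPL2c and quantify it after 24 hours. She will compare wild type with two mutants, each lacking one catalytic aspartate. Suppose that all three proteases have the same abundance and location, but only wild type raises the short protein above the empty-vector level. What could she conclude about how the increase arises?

Model answer. Her argument would rest on two alterations of a single site, with no test of what else that site does. Where functions share a structure, damaging it can remove several at once, making the intended one seem more necessary than it is. Mutations in the signal pocket of the bacterial enzyme ThsA show how intention and effect can diverge. Meant merely to deafen it, they activate it in leaves, possibly because the same domain keeps it switched off.

Here the intended loss is cleavage, but SPPL2c's aspartates can also bind and protect an uncleaved partner. Both mutants could therefore fail even if proteolysis contributed nothing. She could conclude only that those residues are required.

To go further, she should add a PAL-motif mutant that retains both aspartates, is normally expressed and localized, and cannot cut a known substrate. She should also compare target binding by co-immunoprecipitation. If this mutant preserves the increase, proteolysis is unnecessary. If all inactive mutants lose the increase but still bind, proteolysis is favoured. If all lose binding as well, the mechanism remains undecided.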